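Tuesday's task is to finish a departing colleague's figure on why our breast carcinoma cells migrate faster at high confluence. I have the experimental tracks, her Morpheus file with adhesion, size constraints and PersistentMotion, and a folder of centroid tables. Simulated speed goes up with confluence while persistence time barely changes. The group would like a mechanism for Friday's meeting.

A Potts cell is only a collection of pixels with the same label, and they need not touch. Hers could therefore be splitting and threading through neighbours, which would fit extra speed without extra persistence.

Centroid tables cannot tell me, so I'll export label images and plot the share of split cells against confluence, merging across periodic borders. Next I'll switch on ConnectivityConstraint, alter nothing else, and regenerate the curve, making sure single cells remain realistically motile. If keeping cells whole removes or reverses the rise, I have no mechanism to present yet.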